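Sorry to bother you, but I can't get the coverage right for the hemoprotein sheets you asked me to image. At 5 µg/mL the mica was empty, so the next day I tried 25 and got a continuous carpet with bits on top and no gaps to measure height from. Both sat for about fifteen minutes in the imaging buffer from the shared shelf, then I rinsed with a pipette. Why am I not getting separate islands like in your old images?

You've most likely just bracketed the right concentration, which is useful progress. Sheets often need a threshold concentration to nucleate and then spread quickly, so a fivefold step can easily take you from bare mica to a carpet. The bits on top are probably excess protein or the start of a second layer.

Next time, prepare 8, 12 and 16 µg/mL side by side on freshly cleaved mica, keeping the same drop volume and your fifteen minutes, under a humid cover. Survey a few 5 µm fields on each, aiming for roughly a third to half covered. If the best one is still crowded, cut the time to five to eight minutes. If its islands are tiny, give it thirty.

If coverage doesn't rise sensibly across that series, check these in order:

- The shared buffer may have varied between days or may differ from what I used. Salt, pH and divalent ions strongly affect binding, so make and filter your own batch, and check the recipe against the records for the old images.
- Dilute protein may be sticking to the tube, which would hit your 5 µg/mL sample hardest. Dilute just before use in low-binding tubes, mixing the stock gently first because sheets can settle.
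- Rinsing may be stripping small islands. Exchange the buffer gently from the edge of the drop three or four times, never letting the surface dry. An unrinsed sample will show whether you are losing them.

If it still jumps from empty to full, start with buffer in the AFM, add protein to about 10 µg/mL while scanning, and rinse as soon as islands appear.

You can also get a height from a carpet. Scan a 500 nm square at high force to clear it, then zoom out at low force and measure the step down to the mica, avoiding the piled-up rim. Do that last, as it can blunt the tip.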